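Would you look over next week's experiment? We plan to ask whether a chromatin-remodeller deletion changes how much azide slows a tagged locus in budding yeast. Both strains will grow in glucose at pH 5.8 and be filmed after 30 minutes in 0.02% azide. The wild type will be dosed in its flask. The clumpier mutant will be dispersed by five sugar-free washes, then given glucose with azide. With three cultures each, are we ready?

Not quite, because your groups differ in what happens just before treatment as well as in genotype. Living things bring their recent circumstances into an assay, however uniform the assay is. Mice of one common strain, housed alone before watching others receive shocks, later learn fear less well than group-housed observers given the same training. Nobody knows why.

The washes are your equivalent of that housing difference, though mice cannot tell us the direction. In yeast, washing blunts azide, so your mutant could look protected even if the deletion does nothing. More replicates would only make that error more convincing.

Expect direct addition to slow a locus by roughly 80%, and addition after washing by roughly 35%. The routes acidify the cytosol differently, which may be the reason. Since the mutant needs washing, give both strains five washes with one- to two-minute spins, then 30 minutes in 2% glucose with azide. Include untreated and washed-then-refed controls for each strain at the same pH. Measure ATP, cytosolic pH and cell volume too, to see whether the treatment reaches both strains equally.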